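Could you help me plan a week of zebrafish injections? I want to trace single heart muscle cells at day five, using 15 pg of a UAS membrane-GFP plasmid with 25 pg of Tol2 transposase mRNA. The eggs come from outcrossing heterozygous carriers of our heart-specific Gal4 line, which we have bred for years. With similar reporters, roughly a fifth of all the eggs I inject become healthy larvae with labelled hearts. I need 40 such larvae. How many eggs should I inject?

A hasty answer would see Gal4 beside Tol2 and have you replace a driver that works. The combination is dangerous when a Gal4-VPR driver is integrated under a ubiquitous promoter. Broad, sustained expression can then kill nearly every larva by day five, and you have to change the driver or its expression. Your Gal4 comes from an established line and is confined to the heart. The plasmid you are integrating encodes only a reporter, so ordinary planning applies.

Divide the larvae needed by the fraction of injected eggs that end up healthy and labelled. That gives 40 / 0.2 = 200 eggs, or 250 with a margin of a quarter. Your fraction already includes the eggs that did not inherit Gal4, so do not halve it again.

Spread the injections over three clutches, and keep some uninjected siblings to judge egg quality. Sort for cardiac fluorescence around day three. On day five, choose normally developed larvae whose labelled cells lie far enough apart to trace.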